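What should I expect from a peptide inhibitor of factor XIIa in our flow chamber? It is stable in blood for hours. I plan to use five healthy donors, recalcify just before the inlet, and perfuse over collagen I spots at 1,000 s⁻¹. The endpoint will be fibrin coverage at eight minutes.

Degradation is what people usually fear with peptides, but yours easily outlasts the run.

I'd look at what the assay lacks compared with real use, because a target can become important only in its natural surroundings. An antifungal can fail against Cryptococcus in air, for instance, yet work at tissue levels of carbon dioxide.

Your missing ingredient is tissue factor (TF). Expect little vehicle fibrin and a modest absolute drop, which could undersell the peptide.

Immobilised TF need not mask factor XIIa inhibition, and can make the drop bigger. Other labs' results vary, so check for yourself. Overlay a downstream collagen spot with roughly 500 pM TF as your primary readout, tuning it for vehicle fibrin between four and eight minutes. Run corn trypsin inhibitor at 40 µg/mL as a reference, and compare each donor's vehicle-minus-peptide coverage on both spots. Avoid percentages when the baseline is near background.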